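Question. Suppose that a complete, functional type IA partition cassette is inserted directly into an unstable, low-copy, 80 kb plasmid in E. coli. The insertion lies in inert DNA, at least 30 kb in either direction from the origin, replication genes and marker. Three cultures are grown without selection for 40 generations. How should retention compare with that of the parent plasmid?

Model answer. The insert shares a molecule with the genes on which the assay depends. A protein that spreads outward from its binding site can silence such genes, provided that it reaches them. On a small vector, ParB travelling from parS probably does this, making an active cassette appear inactive. There, one would flank the cassette with lac operators and put lacIq on the backbone, since operators alone are insufficient.

However, ParB's reach is of the order of several kilobases, and here everything needed for replication or scoring is at least 30 kb away. Coating the nearby inert DNA silences nothing that matters. Direct insertion is therefore appropriate. Score plasmid-bearing colonies as a fraction of all colonies on nonselective plates, and expect clearly higher retention with the cassette.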